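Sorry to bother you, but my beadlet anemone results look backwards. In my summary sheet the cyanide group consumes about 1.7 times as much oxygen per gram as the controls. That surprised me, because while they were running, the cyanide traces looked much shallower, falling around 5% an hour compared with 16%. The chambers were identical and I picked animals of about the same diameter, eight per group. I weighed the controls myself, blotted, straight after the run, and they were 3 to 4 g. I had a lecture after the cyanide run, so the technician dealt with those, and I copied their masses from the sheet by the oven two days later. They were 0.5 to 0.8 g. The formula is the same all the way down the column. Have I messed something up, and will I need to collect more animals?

You probably won't need more animals. The cyanide masses are almost certainly dry weights, since anemones are roughly 80% water. At similar wet masses, your traces put the cyanide rate at about 30% of control.

1. Ask the technician whether they were dried, and whether wet masses were recorded too. If so, use those.
2. Otherwise, if you kept the controls frozen, dry them the same way (typically 60°C to constant mass) and compare per gram dry weight.
3. Failing that, report oxygen use per animal, which is reasonable because you matched sizes. Converting with an assumed water content is only a rough check.

Label the mass columns wet or dry so it can't catch you again.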